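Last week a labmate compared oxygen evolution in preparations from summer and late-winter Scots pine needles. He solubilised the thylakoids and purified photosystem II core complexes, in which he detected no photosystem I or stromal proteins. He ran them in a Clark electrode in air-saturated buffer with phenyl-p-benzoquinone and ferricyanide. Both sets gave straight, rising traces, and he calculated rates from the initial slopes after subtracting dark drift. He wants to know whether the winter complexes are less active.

His assay is suitable for that question. Winter pine does call for care when the chamber contains whole thylakoids. Those membranes carry out light-driven oxygen consumption, apparently around photosystem I, which artificial acceptors fail to stop and cold acclimation increases. With them, one bubbles nitrogen to zero oxygen before loading and again immediately afterwards, or the winter loss is overstated.

Here the chamber held purified photosystem II cores. Photosystem I and its associated machinery were removed, so that uptake route is missing, and the straight traces agree with this. He has no reason to repeat the measurements under nitrogen.

He should keep his drift-corrected initial slopes in nmol/mL/min, multiply each by the chamber volume in mL and by 60, and divide by the micrograms of chlorophyll added. This gives µmol O₂ per mg chlorophyll per hour, which he can compare across independent preparations measured at the same light and temperature. His conclusion should refer to the isolated complexes, since purification may not recover active and damaged centres in the proportions present in needles.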